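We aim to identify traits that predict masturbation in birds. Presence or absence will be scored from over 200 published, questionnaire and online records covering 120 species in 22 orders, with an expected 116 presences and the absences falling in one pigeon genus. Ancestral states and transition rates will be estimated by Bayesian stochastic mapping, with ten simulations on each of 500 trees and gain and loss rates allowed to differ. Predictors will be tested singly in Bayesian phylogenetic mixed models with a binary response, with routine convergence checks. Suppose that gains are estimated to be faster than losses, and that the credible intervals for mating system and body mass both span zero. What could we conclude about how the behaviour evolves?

Let me follow what each step does to these records. Scoring looks neutral, but it turns one sighting into a presence, while an absence may only mean that nobody noticed. People rarely publish or upload a bird doing nothing, so the collection itself favours presences. That could easily account for much of a 116 to 4 split.

Next I put the scores on a tree, which also reduces the effective sample. Four absences in one pigeon genus may represent a single loss. To estimate rates or predictors, I would need repeated independent changes, and here I probably have about one.

Then I allow unequal rates. The model can explain almost universal presence by making gains fast relative to losses, even if presence is ancestral and no gain occurred within birds. The 5,000 maps add no evolutionary events to the data; they redraw histories from the same weak information and priors.

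Finally, the mixed models must separate mating system or mass from membership of that one genus. The phylogenetic effect can absorb the whole contrast, leaving broad, prior-sensitive coefficients. Chains can converge perfectly well on such an uninformative answer.

So I could conclude neither that the behaviour is gained more readily than lost, nor that mating system and mass are irrelevant. I could say that it is reported widely across the sampled orders, consistent with an ancient origin and one possible loss. I would report that descriptively, then seek well-observed absences in many independent lineages, or frequencies per observation hour, before testing predictors.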